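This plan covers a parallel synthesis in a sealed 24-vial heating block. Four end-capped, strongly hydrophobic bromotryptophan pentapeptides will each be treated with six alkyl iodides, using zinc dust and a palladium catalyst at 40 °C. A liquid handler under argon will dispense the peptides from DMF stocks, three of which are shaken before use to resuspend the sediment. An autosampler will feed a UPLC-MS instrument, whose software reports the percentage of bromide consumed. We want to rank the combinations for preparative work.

We will settle the solvent before ranking anything. Sediment shows that three peptides are incompletely dissolved, and poor solubility in DMF goes with stalled Negishi coupling and heavy debromination. The planned screen could therefore mistake solubility for reactivity, and a hotter block is no dependable remedy.

1. We will remake the stocks in anhydrous, degassed 3:2 DMF/DMSO and inspect them at the dispensing and reaction concentrations. We will avoid neat DMSO, which dissolves these peptides but supports coupling less well than DMF-rich mixtures.
2. Because support for the ratios is limited, we will first compare 3:2 and 3:1 for each peptide with one iodide. Any peptide that remains partly undissolved will be weighed into its vials.
3. Each vial will receive 4.4 equivalents of activated zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodide, with vigorous stirring for 24–48 hours.
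4. We will rank by product area divided by the summed product, bromide and debrominated areas at 220 nm. The software's consumption figure would reward bromine loss.
5. Vials well below 80% product will prompt solubility and dryness checks before we reject a combination.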